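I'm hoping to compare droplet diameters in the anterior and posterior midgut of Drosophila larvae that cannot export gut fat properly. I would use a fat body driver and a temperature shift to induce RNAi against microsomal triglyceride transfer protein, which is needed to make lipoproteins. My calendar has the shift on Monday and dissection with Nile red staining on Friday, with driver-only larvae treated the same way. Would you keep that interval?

Yes, keep it. A long wait loses the phenotype when dominant-negative dynamin is induced in the gut's absorptive cells in second instars. There, droplets crowd the posterior midgut at 6 hours and are mostly gone a day after induction, which calls for an early harvest.

You are knocking down microsomal triglyceride transfer protein in the fat body, and that treatment leaves larval guts loaded days later. Shift on Monday, dissect both genotypes on Friday, and measure diameters in the two regions with the same imaging settings.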